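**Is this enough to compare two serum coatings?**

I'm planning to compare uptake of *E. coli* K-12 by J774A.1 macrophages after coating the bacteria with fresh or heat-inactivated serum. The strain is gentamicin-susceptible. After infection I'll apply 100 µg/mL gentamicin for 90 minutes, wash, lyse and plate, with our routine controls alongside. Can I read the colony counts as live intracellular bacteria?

Colonies in this assay come from whichever bacteria escape the antibiotic and remain after washing. Gentamicin crosses intact macrophage membranes poorly, so those are the internalized bacteria as long as the outside population dies.

That condition becomes doubtful with an organism that is hard to kill in the time allowed. *Bordetella bronchiseptica* S798 given just 30 minutes is an example, where the working figure for complete killing, an anecdotal one, is about 1 mg/mL. With only around 0.01% of that inoculum recovered from the cells, a few external survivors matter, and you would titrate the drug before comparing anything.

You have susceptible *E. coli* and a 90-minute exposure, which is just what the standard dose suits. There is no reason to raise it tenfold or add a dose-finding experiment.

So yes, read your counts as bacteria alive inside the cells at harvest. Keep the timing identical for both coatings, divide each count by its plated inoculum, and run the protocol as written.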